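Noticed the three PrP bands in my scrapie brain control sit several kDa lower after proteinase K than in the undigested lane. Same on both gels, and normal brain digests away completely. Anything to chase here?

No, that's exactly what a good scrapie control should look like. Proteinase K removes roughly the first 60 to 70 residues from the N terminus of disease-associated PrP, leaving the resistant core known as PrP 27-30. The three bands are its diglycosylated, monoglycosylated and unglycosylated forms. Both glycosylation sites lie within the core, so all three drop together by about 6 to 8 kDa, with the top band ending up around 27 to 30 kDa and the bottom one usually near 21 kDa.

Normal PrP has no resistant core, so its disappearance shows that the digestion worked. Carry on with the same conditions, and keep an undigested lane on each gel, since that shift helps you tell a true positive from incomplete digestion. If you ever change antibody, choose one against the core, such as 6H4, because a far N-terminal epitope will be lost.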